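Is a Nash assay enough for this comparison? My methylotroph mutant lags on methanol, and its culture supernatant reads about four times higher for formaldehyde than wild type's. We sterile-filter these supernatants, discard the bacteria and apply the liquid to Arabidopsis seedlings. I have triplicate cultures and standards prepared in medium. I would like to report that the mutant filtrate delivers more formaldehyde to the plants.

Yes, that is the right measurement. Supernatant readings become misleading when they are used to infer what is inside the bacteria, for example to blame a lag on formaldehyde poisoning. A mutant can release a great deal while keeping a normal internal pool, so that claim would require pellet lysates and viability counts.

You discard the bacteria, and your seedlings receive only the filtrate. The external concentration is therefore exactly the quantity you need, whatever caused its release.

Assay each filtrate close to the time of application. Read the Nash product at 412 nm, subtract a medium blank, and convert with fresh standards, diluting any sample that exceeds their linear range. Multiply the concentration in the undiluted filtrate by the volume applied to get the dose per plant. Report the mean and spread across your independent cultures. With equal volumes applied, a fourfold higher concentration means that the mutant filtrate delivers four times as much formaldehyde, and you can say so.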